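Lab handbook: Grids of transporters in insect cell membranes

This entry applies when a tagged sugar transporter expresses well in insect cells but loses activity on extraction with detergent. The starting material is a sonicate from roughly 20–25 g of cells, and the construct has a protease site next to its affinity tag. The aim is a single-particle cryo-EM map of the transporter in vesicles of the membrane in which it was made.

Always plan for size exclusion between affinity release and freezing. Washed, affinity-captured vesicles can still give images too noisy to analyse. Work at 4 °C in a buffer such as 50 mM HEPES pH 7.4 with 300 mM KCl.

1. Spin the sonicate at 12,000g for 15 minutes and filter at 0.8 µm to remove debris. Pass it through 10 ml of Q-Sepharose and keep the flowthrough.
2. Bind to affinity resin to select tagged vesicles. Binding can include 0.5 mM fluorinated fos-choline-8, which is below its critical micelle concentration of about 3 mM. Wash extensively and release with protease.
3. Reduce the eluate to 0.5 ml in a 100 kDa regenerated-cellulose filter, then spin at 10,000g for 2 minutes to pellet aggregates. Do not count the filter as a cleanup, because it concentrates everything above its cutoff.
4. **Inject onto Superose 6 Increase 10/300 equilibrated in elution buffer, and pool the void peak, usually at 8.5–9 ml.** The vesicles need not be resolved from one another. They bypass the pores while residual proteins, protease and small fragments are delayed, which probably explains why contrast and distribution can improve so much. If recovery is low, look for very small vesicles in later fractions.
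5. Bring the pool to about 30 µl in a 0.5 ml, 100 kDa filter, since the column dilutes it. Keep it on ice and make grids at once.
6. Glow-discharge R1.2/1.3 holey carbon grids at 15 mA for 30 seconds so that they wet. Screen them with and without ultrathin continuous carbon.
7. Apply 2.5 µl at 4 °C and 100% humidity, wait 5 seconds, blot for 2–5 seconds and plunge into liquid ethane.

These settings are starting values, and evidence for the benefit is narrow. For each new transporter, freeze some pre-column eluate at equal vesicle concentration, and compare contrast, distribution and class averages in similar ice.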